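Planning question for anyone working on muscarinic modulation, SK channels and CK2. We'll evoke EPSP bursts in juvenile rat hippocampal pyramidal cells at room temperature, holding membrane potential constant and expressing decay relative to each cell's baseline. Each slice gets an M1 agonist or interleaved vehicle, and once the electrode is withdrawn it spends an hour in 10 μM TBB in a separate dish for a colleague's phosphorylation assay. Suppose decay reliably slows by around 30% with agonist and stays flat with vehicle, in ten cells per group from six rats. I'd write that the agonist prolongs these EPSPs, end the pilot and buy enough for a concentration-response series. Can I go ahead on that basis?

The first thing I check is whether TBB could influence the result, since CK2 regulates the calcium sensitivity of SK channels and inhibiting it could alter a muscarinic response. Here it reaches each slice only after recording ends, in a separate dish. Exposure during the measurement is zero, so neither its intended action nor any off-target effect can explain the slower decay.

Next I consider drift. Washout, changing access resistance and slice aging can all reshape an EPSP, but they should also affect interleaved vehicle recordings, which stay flat. Muscarinic depolarization could prolong decay through voltage-dependent conductances, but membrane potential is held constant. Room temperature slows kinetics in both groups, and each cell is compared with its own baseline.

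Is the effect large enough for the sample? For an illustrative decay constant of 50 ms, a 30% change adds 15 ms, which is easy to resolve. If normalized responses scatter by 15 to 20 percentage points, ten cells per group give a standard error on the difference of about seven to nine points. Even counting only six independent animals per group raises that to just nine to twelve. A reliable 30% change is adequate for a pilot decision.

The slowing could arise from reduced SK activity, closure of other potassium channels or a longer membrane time constant. Those alternatives would matter for a claim about SK or CK2, but under any of them the agonist still prolongs these EPSPs, which is all the proposed sentence says. It is also the direction I would expect from M1 activation.

Yes, I am confident that this outcome would justify going ahead. Write that the agonist prolongs the EPSPs under these recording conditions, end the pilot and buy enough for the concentration-response series.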